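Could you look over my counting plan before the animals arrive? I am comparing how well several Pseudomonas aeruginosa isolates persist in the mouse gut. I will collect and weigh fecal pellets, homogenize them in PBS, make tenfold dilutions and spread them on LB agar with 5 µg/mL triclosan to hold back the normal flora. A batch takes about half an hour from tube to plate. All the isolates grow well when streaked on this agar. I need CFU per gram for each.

Most people would trust these plates because the species is naturally triclosan resistant, but half an hour in PBS can leave living cells unable to form colonies on them. The loss varies with strain and apparently with plating density, so it could reorder your isolates, and no fixed factor will correct it. Your streak test skipped the PBS.

Keep the buffer and change to Vogel–Bonner minimal (VBM) agar without triclosan, which selects by metabolism. Homogenize each pellet in 1 mL, transfer 20 µL into 180 µL serially, and plate several dilutions. CFU/g equals colonies × dilution factor × homogenate mL ÷ (plated mL × sample grams).

If you must keep triclosan, use LB broth for every liquid step, working quickly with cool samples. That option still needs validating in feces.

The evidence comes from one laboratory, so rehearse first. Take three independent cultures per isolate through your real handling, and confirm that selective counts roughly equal plain LB counts. Also plate feces from uninoculated mice to check that the flora is suppressed.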